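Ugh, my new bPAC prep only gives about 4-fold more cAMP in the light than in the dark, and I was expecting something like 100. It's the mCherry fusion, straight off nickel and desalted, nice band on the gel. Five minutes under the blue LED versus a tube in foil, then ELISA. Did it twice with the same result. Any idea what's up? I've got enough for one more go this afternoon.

My best bet is that your dark sample isn't really dark. bPAC is sensitive enough for room light to switch it on, and it takes tens of seconds to switch off, so it can make plenty of cAMP while you mix, unwrap and quench. Next likeliest is that the light value has hit a ceiling, either because the ELISA is saturated or because the enzyme has used up the ATP.

Check your existing numbers before spending the protein. If the lit wells sit at the end of the standard curve, rerun any leftovers at higher dilutions. If cAMP is more than about 10 to 20% of the starting ATP, use less enzyme.

This afternoon, work under dim red light and give the protein ten minutes in the dark first. Try about 10 to 50 nM enzyme with 1 mM ATP and 5 mM MgCl2, starting with ATP. Sample light and dark tubes at 0, 1, 2 and 5 minutes, and add a 30 minute dark point and a no-enzyme blank. Quench into 0.1 M HCl, if your kit accepts it, before any lights go on. Run several tenfold dilutions and compare slopes, since a constant background, including ATP cross-reactivity, squashes an endpoint ratio. Freeze the spare quenched samples so you can repeat the ELISA without more protein.

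If the dark slope drops, it was stray light. If the light rate is low and linear, move the LED closer and illuminate from above with the lid open. A few mW per square centimetre at 450 to 470 nm should be ample.

If the dark rate stays high, suspect the protein, either aggregates or the fusion itself raising dark activity. Spin it hard today, and next time add flavin during lysis, run gel filtration and compare it with unfused bPAC. Don't judge flavin loading by eye, because mCherry hides the yellow.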